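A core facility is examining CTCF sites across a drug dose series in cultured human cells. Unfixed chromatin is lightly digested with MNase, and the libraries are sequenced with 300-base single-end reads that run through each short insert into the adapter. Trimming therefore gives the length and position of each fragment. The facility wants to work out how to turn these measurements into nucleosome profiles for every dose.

Fragment length equals protected DNA plus untrimmed ends. A lightly digested nucleosome often gives 147 bp plus linker, whereas a CTCF-bound site can give about 122–137 bp, tailing upward. A 130–200 bp window can therefore mix them.

It follows that flanking profiles should use 162–188 bp and skip 138–161 bp, with 122–137 bp plotted separately. Evidence across labs is inconsistent, so verify the boundaries on a length-versus-position plot.

Length cannot distinguish CTCF from fragile nucleosomes. Assigning identity or loss requires H3 ChIP at two digestion strengths and CTCF ChIP at every dose.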